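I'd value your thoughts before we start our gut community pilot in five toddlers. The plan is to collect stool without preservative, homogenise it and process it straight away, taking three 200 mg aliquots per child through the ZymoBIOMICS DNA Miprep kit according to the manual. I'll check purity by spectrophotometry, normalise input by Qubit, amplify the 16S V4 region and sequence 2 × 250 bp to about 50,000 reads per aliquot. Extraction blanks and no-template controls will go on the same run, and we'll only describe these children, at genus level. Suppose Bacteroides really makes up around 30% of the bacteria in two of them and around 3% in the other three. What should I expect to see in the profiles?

You should see a clear split, with Bacteroides a major or dominant genus in two children and a minor one in the other three. At 50,000 reads, that is roughly 15,000 Bacteroides reads per aliquot against 1,500, so counting noise is negligible beside the gap. The percentages won't be exactly 30 and 3, because lysis efficiency and 16S copy number vary among taxa, but the difference should remain in the region of tenfold.

I did wonder whether bead beating could leave the DNA too fragmented to amplify. It does shear DNA, but typically into pieces several kilobases long, and the V4 amplicon is only about 290 bases including primers. Fragments would have to fall to a few hundred bases before most templates were broken, and fresh stool going straight into lysis solution gives no reason to expect that. Your paired 250-base reads will also overlap almost completely, so they should merge well.

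Each child's three aliquots come from one homogenate, so they should sit close together, probably within a few percentage points for Bacteroides in the high children and about one in the low children. The remainder will be individual mixtures of genera such as Bifidobacterium, Faecalibacterium, Blautia and perhaps Prevotella. The blanks should give few reads, and stool DNA will swamp reagent background in the samples. I'd go ahead as planned.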